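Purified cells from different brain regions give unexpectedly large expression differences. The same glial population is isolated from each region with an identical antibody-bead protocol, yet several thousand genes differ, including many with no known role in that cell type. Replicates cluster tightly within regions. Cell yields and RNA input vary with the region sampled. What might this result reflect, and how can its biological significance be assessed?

The likeliest explanation is real regional biology mixed with region-specific contamination. Glia do differ between regions, but thousands of unexpected genes suggest carryover from the surrounding tissue. Tight replicates cannot distinguish these, because contamination is reproducible too. I'd check in this order.

1. Look for other cell types and ambient RNA, using markers such as Snap25, Mbp, Cldn5, Cx3cr1 and Aqp4, as appropriate. Compare your fold changes with those in bulk tissue. If regional neuronal genes track in both, suspect carryover, and improve debris removal or sort by flow. Beads can also capture unwanted intact cells, so measure purity in each region. If these are ACSA-2-selected astrocytes from juvenile mice, stain for O4-positive oligodendrocyte lineage cells and, if they are common, deplete them with anti-O4 beads before selection.
2. Plot the leading principal components against yield, RNA input and library complexity. Low input causes dropout and amplification bias, so remake libraries from equal amounts and include a dilution series of one sample. Statistical adjustment cannot separate input from region when they are fully confounded.
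3. Check Fos, Jun and heat shock genes for dissociation stress, and compare recovery, since the same protocol can capture different subsets in different regions. Transcription inhibitors during digestion reduce the stress response.

Then reanalyze with animal as a blocking factor, filtering weakly expressed genes and testing against a meaningful threshold, such as twofold. Prioritize hits that appear in the same cell type in single-nucleus atlases, and confirm several by RNAscope with a cell marker in intact tissue. Those that survive merit protein and functional tests, however unfamiliar they are.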